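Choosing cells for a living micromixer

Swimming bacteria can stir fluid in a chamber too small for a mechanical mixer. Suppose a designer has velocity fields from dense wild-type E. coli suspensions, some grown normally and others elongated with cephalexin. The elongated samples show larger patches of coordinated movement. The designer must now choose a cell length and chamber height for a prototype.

Exclude adhesion before ranking the designs. Examine both suspensions for clumps at the highest working density after the longest operating time. Cephalexin can strongly promote aggregation through Antigen 43 even when individual cells swim normally, and a drifting aggregate could pass for a patch of coordinated flow.

Where this adhesin is responsible, collect new data for both lengths in a Δflu strain, which cannot make it. The untreated mutant must behave like its parent in collective motion and chemotaxis. The elongated mutant must swim normally and stay dispersed.

Rank the candidates at equal volume fraction using E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where ṽ is the velocity field's Fourier transform and A is the area viewed. Its value at the dense suspension's peak q*, less the dilute value, measures collective strength. Vortex size is π/q*.

In dispersed suspensions, expect chamber height to set vortex size, down to about 20 µm. Doubling length may bring no gain or even weaken the flow. These trends have limited support, so confirm the choice by watching dye spread in the prototype.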